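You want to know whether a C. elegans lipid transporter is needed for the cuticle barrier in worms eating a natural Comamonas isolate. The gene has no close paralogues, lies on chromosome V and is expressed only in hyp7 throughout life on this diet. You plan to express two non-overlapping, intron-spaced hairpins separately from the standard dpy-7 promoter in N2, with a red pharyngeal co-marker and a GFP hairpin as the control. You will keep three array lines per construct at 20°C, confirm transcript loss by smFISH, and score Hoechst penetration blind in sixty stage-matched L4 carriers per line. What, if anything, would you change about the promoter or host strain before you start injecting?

Your transporter is made only in hyp7, and you are scoring L4s, so the hairpin needs to act there while the larval cuticles are being built. The dpy-7 promoter suits that. It pulses with the molts and fades in adults, but silencing should outlast the gaps between pulses, and you will have finished before adulthood.

The hairpins also produce a mobile signal, and N2 can spread it to other tissues. That would matter if you were trying to separate several sites of action, but there is no transcript elsewhere to silence. A tissue-restricted RNAi host would therefore add mutations without sharpening the answer. Off-target silencing is unlikely to give the same defect with two non-overlapping hairpins, especially without close paralogues.

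The arrays bring many copies of a collagen promoter, which could compete for transcription factors and disturb the cuticle, while abundant double-stranded RNA could burden the silencing machinery. Your GFP hairpin lines share both burdens and should reveal either problem. The red pharyngeal marker, unlike a roller marker, introduces no mutant collagen. It does not guarantee that the array reached hyp7, but that syncytium pools nuclei from several lineages, and smFISH will show whether the transcript fell.

Comamonas can speed development and alter lipid metabolism as well as feed the worms. However, the controls eat it too, you know the expression pattern on this diet, and you are matching by stage. Because the worms make their own hairpin, the bacteria need not deliver anything. Hoechst entry could also vary around a molt, which makes the precision of that matching worth some care.

I would keep both the dpy-7 promoter and N2 and start injecting, with the one precaution of choosing mid-L4 animals by vulval shape. I am fairly confident that this will test the requirement properly, although an intact barrier would only show that the worms tolerate the degree of knockdown you achieved.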